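A hasty microscopist, finding no antibody stain in the small bodies of a cell's nucleus, would declare the protein absent from them. Yet an antibody that works elsewhere in the cell can miss protein there, possibly because it cannot get in or its binding sites are covered.

Blots can mislead too. One antibody against the lipid carrier ApoE responds weakly when the protein bears sialic acid sugars, which may obstruct it, so sugar-rich samples seem to contain less. Both methods report only what the probe can reach.

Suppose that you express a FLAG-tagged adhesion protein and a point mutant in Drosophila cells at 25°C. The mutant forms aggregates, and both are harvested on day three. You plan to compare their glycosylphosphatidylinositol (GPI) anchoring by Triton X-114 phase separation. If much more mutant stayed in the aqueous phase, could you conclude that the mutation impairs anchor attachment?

We would advise against that conclusion. Your readout needs one small part of the molecule to be accessible, and your samples differ in packing. Whichever is more obstructed will read low. Here the detergent is the probe, the lipid anchor is its site, and aggregation could do what the sugars seem to do. You might report an attachment defect that does not exist.

In mammalian cells, a substantial minority of an aggregated, anchored protein can stay aqueous, probably because its lipid is buried. For fly cells this is a suspicion, so compare native and denatured aliquots. Before the first separation, mix 120 µL lysate with 120 µL of 6 M guanidine hydrochloride for 45 minutes. Masked protein should now enter the detergent.

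Confirm the anchor with the phospholipase PIPLC, which fails at about 0.5 M guanidine. Add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114, separate, and remove the aqueous layer. Dilute the remaining 50 µL with 550 µL of the 0.1% buffer, then digest and look for enzyme-dependent loss from the detergent phase.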